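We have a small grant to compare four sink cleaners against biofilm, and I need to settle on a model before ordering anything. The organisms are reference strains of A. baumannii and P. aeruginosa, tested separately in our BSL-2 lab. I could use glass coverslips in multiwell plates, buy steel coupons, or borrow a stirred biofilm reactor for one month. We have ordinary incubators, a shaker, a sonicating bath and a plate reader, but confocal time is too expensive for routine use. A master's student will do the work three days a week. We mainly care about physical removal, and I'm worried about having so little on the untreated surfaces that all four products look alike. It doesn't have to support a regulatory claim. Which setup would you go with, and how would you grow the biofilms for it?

I'd use steel coupons in 12-well plates, which resemble a sink and suit a part-time student.

- Grow the A. baumannii starter unshaken for about 24 hours, which gives more day-old biofilm on glass than shaking, even at matched OD.
- Submerge degreased, autoclaved coupons in 3 mL of TSB inoculated at OD600 0.05.
- Grow for 48 hours at 30°C and about 80 rpm, starting Monday and treating Wednesday.
- Rinse, apply each cleaner for its label time, and rinse again, including water-only controls.
- Measure removal with crystal violet against cleaner-treated sterile blanks. Neutralize and sonicate parallel coupons for counts, which also reflect killing.

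Use triplicate coupons in three independent runs. Pilot first, aiming for control staining around ten times the blank. Include a shaken starter, since the gain is uncertain on steel at 48 hours. If the film is thin, grow until Friday with fresh medium on Wednesday. Borrow the reactor only if that fails or every cleaner strips the coupons, since shear usually produces tougher films.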